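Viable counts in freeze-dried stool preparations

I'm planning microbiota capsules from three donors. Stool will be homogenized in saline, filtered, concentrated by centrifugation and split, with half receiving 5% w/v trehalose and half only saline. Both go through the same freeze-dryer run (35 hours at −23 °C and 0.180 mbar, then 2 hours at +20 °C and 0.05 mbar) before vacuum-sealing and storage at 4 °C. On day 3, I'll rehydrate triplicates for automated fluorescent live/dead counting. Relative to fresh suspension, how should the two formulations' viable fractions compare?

The trehalose preparation should retain a viable fraction fairly close to that of the fresh suspension, though somewhat lower, while the saline-only preparation should fall substantially further. The size of the gap will vary by donor.

Freezing concentrates salt around the cells, and drying removes the water that stabilizes their membranes and proteins. Unprotected cells therefore often leak on rehydration and take up the dead stain. Trehalose replaces some of that water by hydrogen bonding and forms a protective glass, and 5% is a usual working concentration. Three days sealed at 4 °C should add little further loss.

Oxygen exposure during processing can harm stool anaerobes, but both halves come from the same suspension and share the same handling, so it should not change their ranking. The stain scores membrane integrity, which is just what drying damages and trehalose protects, making it well suited to this comparison. Express each result relative to that donor's fresh value, and expect fresh highest, trehalose next and saline alone lowest.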